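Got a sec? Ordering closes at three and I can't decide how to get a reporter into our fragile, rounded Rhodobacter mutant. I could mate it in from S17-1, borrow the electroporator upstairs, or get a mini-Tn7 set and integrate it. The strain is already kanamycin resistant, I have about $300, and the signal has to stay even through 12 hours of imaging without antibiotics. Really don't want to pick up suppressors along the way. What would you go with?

Order the mini-Tn7 set and deliver it by mating. A single copy integrated downstream of glmS should stay put without antibiotics and give a more even signal than a plasmid. Conjugation also spares your fragile cells the low-salt washes and pulse of electroporation.

Get a gentamicin-resistant delivery vector and a transposase helper such as pTNS2 or pTNS3. Two repository plasmids should fit within $300 at academic prices, but check shipping. Before three, also check that your S17-1 is the lambda pir version, since the helper and any R6K delivery vector need it. Add junction primers matched to your species' glmS region, and make sure the reporter's promoter works in Rhodobacter.

Wash the antibiotics out of both donors, then mix with exponential recipient at roughly one part of each donor to four parts recipient. Spin gently, around 3,000 g, and spot onto the mutant's preferred medium, provided E. coli tolerates it, for six hours to overnight at 30 °C. Select on gentamicin plus kanamycin, which removes the donors as long as neither plasmid carries kanamycin resistance. While the order ships, find the lowest gentamicin concentration that cleanly stops your mutant, as envelope defects can change sensitivity.

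To limit suppressors, start from the freezer stock, avoid unusually large colonies, and freeze three independent, PCR-confirmed integrants straight after purification. Compare their shape and doubling time with the parent. Mate wild type alongside, so that if the mutant yields nothing, you can rebuild the mutation in the tagged background.

The main tradeoff is brightness, so choose a bright fluorescent protein and remember that it needs oxygen to mature. I'd only mate in a replicating plasmid if single copy proves too dim or you need data next week, and I'd skip the electroporator.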